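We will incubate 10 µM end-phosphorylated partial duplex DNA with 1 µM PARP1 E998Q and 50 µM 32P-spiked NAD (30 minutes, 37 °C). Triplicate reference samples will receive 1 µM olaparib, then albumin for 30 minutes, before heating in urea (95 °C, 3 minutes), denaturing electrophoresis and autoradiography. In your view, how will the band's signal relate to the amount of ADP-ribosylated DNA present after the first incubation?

Your band counts labelled ADP-ribose, so it tracks DNA molecules only if each modified end carries the same number of units. I take your mutant to be the catalytic glutamate variant usually numbered E988Q in human PARP1, which is worth confirming against the construct record. That enzyme adds essentially single units, so variable chain length should not distort the signal.

The next question is whether labelling continues during the albumin incubation, since olaparib is only equimolar with the enzyme. Both are far above its usual nanomolar dissociation constant, however, and 50 µM NAD competes weakly. As a rough estimate, around a tenth of the enzyme might remain free, somewhat more if the mutation weakens binding. Over a second 30 minutes, that would add around a tenth to the product, or less if the reaction is already slowing. A severalfold excess of olaparib would give you more margin, but a large overestimate is unlikely.

Heating could also break the ribose linkage to the terminal phosphate. Substantial loss would require a half-life of only a few minutes, which I would not expect in ordinary buffered urea loading solution containing EDTA. Denaturation also separates the DNA from free NAD and automodified PARP1.

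I would expect the signal, within the detector's linear range, to be approximately proportional to the ADP-ribosylated DNA present after the first incubation, at one ADP-ribose per modified end. It is a reasonable reference, although absolute amounts would require a standard made from the same NAD mixture.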